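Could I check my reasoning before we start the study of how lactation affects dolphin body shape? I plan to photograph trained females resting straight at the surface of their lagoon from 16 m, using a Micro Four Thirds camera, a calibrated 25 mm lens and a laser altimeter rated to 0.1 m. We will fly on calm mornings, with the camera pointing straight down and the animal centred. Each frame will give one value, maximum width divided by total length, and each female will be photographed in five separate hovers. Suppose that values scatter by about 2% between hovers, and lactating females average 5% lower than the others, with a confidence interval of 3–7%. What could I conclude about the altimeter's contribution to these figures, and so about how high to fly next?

It is tempting to divide 0.1 m by 16 m, get about 0.6%, and assign that share of the error to the altimeter. But we convert width and length from pixels using the same scale factor in the same frame, so it cancels when we divide. Even a badly wrong altitude reading leaves our ratio unchanged.

Could actual height still matter through perspective? If the widest part of the body lay 0.1 m below the plane of the snout and tail, we would have a distortion of about 0.1/16, or 0.6%. Only variation in that offset would add scatter or separate the groups, so it is a poor explanation for 5%. Centring the animal under a calibrated, downward-pointing lens deals with most other camera geometry.

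Would flying lower help resolution? Assuming a sensor 17.3 mm and 5,000 pixels across, each pixel covers (17.3/5,000) × (16,000/25), or about 2.2 mm. On a body roughly 500 mm wide, that is 2.2/500, or 0.44%. Pixel size is therefore unlikely to dominate a 2% scatter, and descending could disturb the animals.

Calm water and straight, resting females limit ripples and bending, though breathing, slight roll and uncertain submerged edges could still vary between hovers. Random variation of that kind widens our interval rather than biasing the difference. A systematic error is possible if lactating females float differently, but changing height would do little to remove it. The 3–7% interval, with females as the independent units, would support their being relatively narrower, without by itself showing that lactation caused it.

We can thus be certain that altimeter error contributes nothing to the scatter, the difference or its interval, and that these figures say nothing about the altimeter's accuracy. We should stay at 16 m, where we can be fairly confident that the remaining scatter comes mainly from the animal and its outline in the water.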